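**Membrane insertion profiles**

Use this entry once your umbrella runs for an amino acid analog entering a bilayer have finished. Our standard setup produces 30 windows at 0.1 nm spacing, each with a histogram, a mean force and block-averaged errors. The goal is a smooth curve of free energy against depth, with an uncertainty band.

Infer the noise whenever you learn a Gaussian process kernel for these data.

1. Add an unknown σf² to the covariance diagonal for histogram values and an unknown σd² for forces, because their units and errors differ.
2. Allow both to exceed the block variances substantially, because noise must also cover kernel mismatch.
3. Sample both with the kernel's amplitude and length scale, because noise fixed too low can collapse the length scale and ruin the curve.
4. Investigate length scales far below the window spacing, because they suggest that the fit is chasing residuals.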